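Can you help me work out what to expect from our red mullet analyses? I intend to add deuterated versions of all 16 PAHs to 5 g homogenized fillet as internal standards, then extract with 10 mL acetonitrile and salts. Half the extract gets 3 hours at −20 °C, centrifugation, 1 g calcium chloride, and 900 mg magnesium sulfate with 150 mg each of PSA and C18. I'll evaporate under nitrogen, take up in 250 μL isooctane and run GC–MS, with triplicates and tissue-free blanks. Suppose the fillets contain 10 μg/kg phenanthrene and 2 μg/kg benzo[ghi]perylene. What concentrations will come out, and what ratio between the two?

With isotope dilution, each PAH is quantified against its own deuterated analogue, which behaves almost identically during extraction, clean-up and evaporation. Because you add the standards to the fillet at the start, the result depends on the native-to-labelled ratio, and that ratio survives losses along the way.

Some losses will occur. Benzo[ghi]perylene is hydrophobic enough to be partly retained in the frozen fat and on C18, and some phenanthrene may go during evaporation. To bias the result, though, these steps would have to treat native and labelled molecules differently. Homogenized fillet holds PAHs mainly in lipid, which the spike readily enters after mixing and a short stand, so there is little scope for that. Taking half the extract also leaves the ratio unchanged.

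There should be enough signal, too. Your 5 g contains 50 ng of phenanthrene and 10 ng of benzo[ghi]perylene. Half of that in 250 μL gives 100 and 20 ng/mL at full recovery. Even at 50% recovery, 50 and 10 ng/mL are comfortably measurable by GC–MS with selected-ion monitoring, and your blanks will account for background phenanthrene.

Expect about 10 μg/kg phenanthrene and 2 μg/kg benzo[ghi]perylene, a ratio of about 5:1, with triplicates agreeing to roughly 10–15%. Calculate from the amount of standard added to the whole 5 g, with no further correction for recovery or for splitting the extract.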